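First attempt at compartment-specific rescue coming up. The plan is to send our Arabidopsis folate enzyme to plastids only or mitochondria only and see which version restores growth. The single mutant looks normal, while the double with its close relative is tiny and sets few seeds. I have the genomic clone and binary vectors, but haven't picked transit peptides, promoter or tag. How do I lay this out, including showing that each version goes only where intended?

I'd replace the native targeting sequence with the RBCS transit peptide for plastids and the yeast COX4 or Nicotiana F1-ATPase beta presequence for mitochondria. Find the mature enzyme's start by aligning with bacterial homologs, and remove upstream ATGs. Use the native promoter, about 2 kb, and a C-terminal GFP on a flexible linker. UBQ10 is the fallback if expression is too weak, though overexpression makes leakage more consequential.

Include the intact protein with the same tag as a positive control, a version without any targeting peptide, and empty vector. Add a cross between the plastid and mitochondrial lines in case both pools are needed.

Because the double sets few seeds, dip plants homozygous for one mutation and heterozygous for the other. Seed fluorescence selection saves time. Genotype with primers that distinguish the endogenous locus from the transgene, and compare growth and seed set in doubles from at least three independent single-locus lines per construct.

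Check targeting transiently before dipping. If the relative is more abundant, use protoplasts from its single knockout beside wild type, since a paralog can sometimes hide a weak fusion's second location. A UBQ10 version also helps expose leakage. Then image the rescued lines against chlorophyll and a mitochondrial marker, including root plastids. Stable native-promoter lines can be too dim to exclude a location, so follow with blots of purified organelles, probing for cross-contamination and using a dilution series to state your detection limit. Traces of enzyme can rescue, so favor low expressers and confirm the key result with a second peptide. If both versions rescue, consider folate transport between compartments as well as mistargeting.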